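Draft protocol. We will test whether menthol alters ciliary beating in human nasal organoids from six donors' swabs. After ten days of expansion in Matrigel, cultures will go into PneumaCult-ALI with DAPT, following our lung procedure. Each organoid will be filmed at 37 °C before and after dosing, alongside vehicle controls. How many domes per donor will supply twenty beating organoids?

Comments. Donor variation in baseline beating is the obvious concern, but each organoid serves as its own reference. The dome count depends more on the procedure being borrowed from another tissue. A transferred method assumes the starting shape it was developed on, and can fail when that differs.

Lung organoids expand as hollow spheres, whereas nasal ones can stay mostly solid and develop few visible cilia, probably because inward-facing cilia lack room. A count based on lung yields could leave you far short. Results differ between laboratories, so establish your own yield, opening the lumens first:

1. On day 0, record lumens and change to Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Refresh on day 2. Switch a few pilot domes directly for comparison.
2. On day 4, confirm that lumens are larger and more common. Change to complete PneumaCult-ALI with 10 µM DAPT, refreshing every other day.
3. On days 10–14, score the beating fraction of all organoids in both groups.
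4. Divide twenty by the number beating per dome under the better procedure, round up, and add spares and vehicle domes.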